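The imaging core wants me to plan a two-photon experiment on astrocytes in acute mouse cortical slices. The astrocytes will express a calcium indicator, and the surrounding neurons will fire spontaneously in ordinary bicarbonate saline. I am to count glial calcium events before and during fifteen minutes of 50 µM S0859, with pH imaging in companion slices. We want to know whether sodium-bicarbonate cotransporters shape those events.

Although I will be watching glia, the drug reaches their neighbours too. If neurons lose inhibition, their altered firing could change astrocytic calcium. This concentration is known to block postsynaptic GABA-A responses in mature hippocampal cultures. For slices that is not established, so I need some patch recordings before I book the microscope.

I will record from neurons in matching slices, with 1 µM tetrodotoxin to silence spikes, and puff on 30 µM isoguvacine, a GABA-A agonist. Then I will compare response sizes at baseline and across fifteen minutes of 50 µM S0859.

The companion pH data cannot stand in for this, since the drug could inhibit transport and block GABA-A responses at once.

A falling response would mean that S0859 cannot tell me whether the transporters shape these events. A stable one would let me proceed, though I would still need a separate manipulation, such as deleting the transporter, to point the same way. I will schedule the patching first and make no transporter claim without both results.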